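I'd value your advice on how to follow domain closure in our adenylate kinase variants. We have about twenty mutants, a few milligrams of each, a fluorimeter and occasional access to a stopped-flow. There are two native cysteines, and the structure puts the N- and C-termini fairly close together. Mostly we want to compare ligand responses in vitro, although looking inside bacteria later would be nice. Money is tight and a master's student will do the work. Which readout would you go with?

I'd start with intrinsic fluorescence, which needs no cloning or labelling. Titrate 2 to 5 µM wild type with the closure-inducing inhibitor Ap5A plus magnesium, exciting tryptophan at 295 nm to limit nucleotide absorption. If it responds, compare all twenty, remembering that the signal can reflect binding as well as closure.

- If you have no tryptophan or no response, use FRET between an engineered lid tryptophan and IAEDANS on a core cysteine. Replace any reactive native cysteines, check activity, and pilot it on wild type before a few chosen mutants.
- Save the stopped-flow for those few, although closure itself may be too fast to resolve.
- Leave fluorescent protein fusions for the bacterial work, and try the termini first, since dye sites may not tolerate whole proteins. Both termini sit in the core, so a response is uncertain, but FRET also reports rotation. Screen circularly permuted donor and acceptor pairs with Ap5A, then vary the linkers.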